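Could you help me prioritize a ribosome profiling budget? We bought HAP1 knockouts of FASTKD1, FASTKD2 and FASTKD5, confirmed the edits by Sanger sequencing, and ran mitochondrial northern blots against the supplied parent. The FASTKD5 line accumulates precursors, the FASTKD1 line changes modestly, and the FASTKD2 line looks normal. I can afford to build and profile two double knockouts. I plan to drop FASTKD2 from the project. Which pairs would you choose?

Keep FASTKD2 on the list until you know that your parent makes it. Wild-type HAP1 can lack detectable FASTKD2 mRNA and protein. In that case, your normal-looking knockout removed nothing, and your other two lines already lack two family members each. Sequencing the edits cannot reveal this. Laboratories differ on whether HAP1 expresses the gene, so the answer has to come from your cells.

1. Test the supplied parent for FASTK and FASTKD1 through FASTKD5 by RT-PCR and immunoblot. Include an expressing line for each, such as 143B for FASTKD2, so you can tell absence from a failed assay. Blot whole-cell lysate and enriched mitochondria, with a mitochondrial loading control. Your budget depends most on this step.

2. If FASTKD2 is missing, its knockout gives you no grounds for ranking it. Delete it in an expressing line, or compare HAP1 carrying the gene with HAP1 carrying empty vector.

3. In that event, also report the background and limit compensation claims to expressed members. Restore FASTKD2 in the parent and in the FASTKD1 and FASTKD5 knockouts. If a defect shrinks, that supports compensation and makes the pair a good candidate. Whether it will shrink is unknown.

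4. Reblot the family, MRPP1 and ELAC2 in all three knockouts, looking for increases and decreases. FASTKD5 loss can lower FASTKD3 and both processing factors, so some precursor accumulation could be indirect. Confirm that rescue restores their levels.

5. Now choose pairs whose effects overlap, and build them in a line expressing both partners. Compare singles with doubles for each transcript, scoring precursor and mature forms, since relatives can cooperate on one RNA and oppose each other on another.

6. Profile the parent and singles alongside the doubles. A scarce mRNA can still support normal protein synthesis, so wait for those data before claiming lost function.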